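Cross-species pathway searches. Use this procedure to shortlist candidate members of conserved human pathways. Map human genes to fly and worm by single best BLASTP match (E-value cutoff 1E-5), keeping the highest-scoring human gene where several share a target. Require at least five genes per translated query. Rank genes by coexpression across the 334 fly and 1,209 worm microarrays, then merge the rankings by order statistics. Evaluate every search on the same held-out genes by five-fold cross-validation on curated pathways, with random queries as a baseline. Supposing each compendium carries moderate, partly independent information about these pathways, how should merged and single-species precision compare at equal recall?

Follow a pathway gene from your human list to its final rank. At BLASTP it can find its ortholog, land on a paralog or disappear for lack of a match. Where several human genes share a target, only one survives, which prevents one expression profile from being counted repeatedly. The five-gene minimum then removes poorly represented queries. These losses narrow your coverage, but because every search is scored on the same held-out genes, they do not hand the merged search an easier test. Wrong matches add noise, though they would have to be widespread to erase the information you suppose is present.

On the arrays, the gene becomes a coexpression score, leaving behind any relationship regulated only after transcription. That score becomes a rank, losing its magnitude, and the two ranks are combined. Here a strong fly signal could be diluted by an uninformative worm rank, or vice versa. This would matter if one compendium were nearly noise, but both are moderately informative. Shared false positives, such as growth-related genes, can also survive merging. They limit the gain, but would cancel it only if the two sources were largely redundant.

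You should therefore expect higher precision from the merged search than from either species alone at equal recall, averaged across pathways. True members tend to rank well twice, while species-specific false positives usually rank well once. The size of the gain must come from your cross-validation, and individual pathways may favor one species, but the procedure is sound for shortlisting conserved members.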